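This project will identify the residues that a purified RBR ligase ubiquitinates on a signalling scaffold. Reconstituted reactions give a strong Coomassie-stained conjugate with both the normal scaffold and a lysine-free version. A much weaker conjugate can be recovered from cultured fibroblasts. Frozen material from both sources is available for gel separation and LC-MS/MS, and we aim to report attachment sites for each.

Searches will allow 114.0429 Da on cysteine, serine, threonine and lysine. A lysine-only search would be inadequate, because abundant thioester and oxyester conjugates can retain identifiable diglycine through boiling, electrophoresis and trypsin digestion.

As the evidence for survival is slim, each batch will include a ubiquitin-charged E2, its active-site serine mutant and matching reactions without ATP. Failure of either standard will trigger troubleshooting.

Heat can still release ester-linked ubiquitin, so the scarce fibroblast material will be denatured in SDS at room temperature. We will exclude thiol reductants, which cleave thioesters, and iodoacetamide, which can imitate diglycine. Bands will receive trypsin overnight in 50 mM ammonium bicarbonate. Assignments will need accurate precursor masses, localising fragments and absence from unconjugated controls.

If the standards pass but scaffold sites are missing, we will try Arg-C Ultra and Lys-C at pH 5 and 37 °C for 3 hours to limit hydrolysis. This digest is unproven for diglycine and will also be run on the standards. Undetected sites will be reported as unresolved, and intensities will not be read as occupancy.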